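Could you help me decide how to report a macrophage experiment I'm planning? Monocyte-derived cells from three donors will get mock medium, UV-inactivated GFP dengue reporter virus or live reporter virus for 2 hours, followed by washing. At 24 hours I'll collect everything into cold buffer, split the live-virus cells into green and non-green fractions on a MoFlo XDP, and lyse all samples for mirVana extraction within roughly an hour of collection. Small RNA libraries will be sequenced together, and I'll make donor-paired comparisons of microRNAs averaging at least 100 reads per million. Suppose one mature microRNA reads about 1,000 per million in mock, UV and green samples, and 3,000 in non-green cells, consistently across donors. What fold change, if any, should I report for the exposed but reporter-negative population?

Your non-green cells pass through the sorter while the mock and UV samples do not, so I would first ask whether sorting could explain the difference. The green fraction largely answers that. It goes through the same instrument in the same run and still reads 1,000 per million, just like the unsorted controls. A sorting artefact would have to affect only non-green cells, in all three donors.

The timing also argues against it. Mature microRNAs generally turn over across many hours to days, and tripling an already abundant one would take substantial transcription and processing. Roughly an hour, spent mostly in cold buffer, gives little opportunity for that. Sorting is not a credible explanation here.

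Report a threefold increase in relative abundance, or a log2 fold change of about 1.6, in exposed, reporter-negative cells compared with donor-matched mock cells. The same ratio holds against the UV and green samples. At ten to thirty times your abundance threshold, counting noise should be small at ordinary sequencing depths, and an extra 2,000 reads per million barely changes the rest of the library. Show the three donor ratios alongside the paired estimate, its confidence interval and the adjusted P value.

You could write, “This microRNA was approximately threefold higher in GFP-negative macrophages from live-virus cultures than in mock controls, and was unchanged in GFP-positive cells and cells given UV-inactivated virus.”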